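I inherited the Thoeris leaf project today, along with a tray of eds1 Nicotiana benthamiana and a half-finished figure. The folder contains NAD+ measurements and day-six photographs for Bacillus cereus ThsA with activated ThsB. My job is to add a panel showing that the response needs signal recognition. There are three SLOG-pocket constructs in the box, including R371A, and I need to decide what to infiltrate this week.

The usual move would be to label R371A as the negative control, but that assumes the pocket only receives signal. The SLOG domain seems also to keep ThsA quiet, and this substitution can kill a patch in about five days without ThsB. Picking another pocket construct is no guarantee, since other substitutions can raise activity too.

I will therefore treat all three as potentially overactive. Each goes into leaves alone, next to unstimulated wild type, catalytically dead N112A, empty vector and active SARM1. I will sample NAD+ and protein at 40 hours and inspect the tissue on day six. Anything that drains more NAD+ than a similar amount of wild type counts as autoactive, and adding N112A to it should prevent both depletion and death. Only a mutant with no extra resting activity and no response to active ThsB earns the label signal-blind.

My panel will rest on wild-type ThsA with active versus dead ThsB. I should not claim that lost autoinhibition is proven, because the mutants might respond to a plant metabolite. Testing purified protein with and without leaf extract could help me tell.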